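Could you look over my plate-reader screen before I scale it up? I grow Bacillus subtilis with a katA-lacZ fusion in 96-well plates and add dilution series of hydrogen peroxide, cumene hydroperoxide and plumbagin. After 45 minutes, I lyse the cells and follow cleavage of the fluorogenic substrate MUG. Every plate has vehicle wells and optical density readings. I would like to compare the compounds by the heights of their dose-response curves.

What catches my eye is that your reporter enzyme spends 45 minutes in cells exposed to rising doses of oxidants. Fluorescence still depends on active LacZ, so inactivation or impaired translation could flatten each curve differently, even with normal vehicle wells and densities.

First, make a plate of lysate from untreated, LacZ-expressing cells. Add your dilution series and vehicles, include compound-only blanks, and wait 45 minutes. Add any reducing agent only with the substrate. Divide each treated rate by its vehicle rate to obtain retention.

Next, dose cells carrying a constitutive fusion, and look for activity dropping relative to lacZ mRNA. Screen only at concentrations where both checks stay within replicate scatter. Evidence on which doses harm LacZ is thin, so your lower ones may well pass.

If the peaks lie at failing doses, compare all three compounds by quantitative RT-PCR of katA and lacZ, using three independent cultures and a stable reference. Let that ranking prevail. Do not rescale the curves by retention, since lysate and intact cells see different exposures.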